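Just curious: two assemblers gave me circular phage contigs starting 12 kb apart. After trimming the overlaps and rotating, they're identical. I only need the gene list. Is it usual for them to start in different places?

Yes, that's entirely usual. A circular contig has no natural first base, so each assembler opens it at an arbitrary point. Getting identical sequences after trimming and rotating is good reassurance, and you can use either one.

The only thing that matters for your gene list is that the opening doesn't fall inside a gene, which could then be missed or appear as two fragments. Use the trimmed version so that nothing is counted twice, and rotate it to start in a gap between genes. Just upstream of the small terminase subunit is a common choice, or you can match a close relative to make comparison easier. Then annotate it with something like Pharokka and check that the first and last genes are complete.

A circular contig doesn't mean that the DNA in the particle is circular, since tailed phages have linear genomes that often assemble this way. You don't need to find the physical ends for a gene list.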